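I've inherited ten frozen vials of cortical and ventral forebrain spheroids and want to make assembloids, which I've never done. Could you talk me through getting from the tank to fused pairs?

Recover the two types separately for one to two weeks, then pair them. First find their age, medium and freezing method, since vitrified samples need their own warming protocol. Start with one vial of each, because neural spheroids often thaw poorly. Assuming slow freezing:

- Thaw at 37 °C until a sliver of ice remains. Gradually add 10 mL of warm medium, let them settle and wash once, using wide-bore tips throughout.
- Culture in ultra-low-attachment plates in their original medium, typically Neurobasal-A with B-27 without vitamin A and GlutaMAX. Add 10 µM Y-27632 for the first 24 to 48 hours, then feed every two or three days.
- Expect early shedding, and keep those that regain smooth, bright edges. Stain spares for FOXG1, with PAX6 or TBR1 for cortical identity and NKX2.1 for ventral.
- To follow migration, label the ventral spheroids with a Dlx1/2b GFP virus about a week before pairing, and wash well.
- Ideally around differentiation day 60, settle one of each together in a 1.5 mL tube with 1 mL of medium. Incubate for three or four days, changing medium gently on day two.
- Once they move as one, return them to low-attachment plates. Migration develops over two to four weeks.

Round-bottom low-attachment wells suit smaller spheroids. If a pair won't join, check that they touch and allow three more days. If both pilot vials disintegrate, review the freezing records before thawing more, and start fresh differentiations as a backup.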